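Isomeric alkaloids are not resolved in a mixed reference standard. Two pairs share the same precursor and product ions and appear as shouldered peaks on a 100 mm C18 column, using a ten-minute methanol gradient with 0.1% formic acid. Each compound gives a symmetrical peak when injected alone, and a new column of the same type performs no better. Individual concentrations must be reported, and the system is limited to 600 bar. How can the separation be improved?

Changing mobile phase pH is the most promising step. Symmetrical individual peaks and an unchanged result on a new column indicate insufficient selectivity. I would work in this order:

1. Try 10 mM ammonium bicarbonate at pH 9 to 10, provided the column is rated for it. Alkaloids become less protonated, often changing their spacing substantially, and positive electrospray usually still works well.
2. Compare acetonitrile with methanol at both pH values. These four scouting runs will show which combination deserves optimization.
3. Flatten the best gradient to 0.5 to 1% organic per minute around each pair, then compare 25 and 40 °C. Watch the pressure with cool methanol mixtures.
4. If overlap persists, try a pentafluorophenyl or biphenyl phase with acidic methanol. Start here if your C18 cannot tolerate base.
5. If separation is nearly sufficient, use a 150 mm column with 2.7 µm core-shell particles, which normally stays below 600 bar at 0.3 mL/min in 2.1 mm format. The extra length alone adds only about 22% resolution.

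Aim for resolution of at least 1.5, including at unequal concentration ratios, and reinject individual standards because elution order can change. The two pairs may need separate methods. If one remains stubborn, try HILIC or a chiral column, since splitting a shoulder by integration will not give dependable individual concentrations.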